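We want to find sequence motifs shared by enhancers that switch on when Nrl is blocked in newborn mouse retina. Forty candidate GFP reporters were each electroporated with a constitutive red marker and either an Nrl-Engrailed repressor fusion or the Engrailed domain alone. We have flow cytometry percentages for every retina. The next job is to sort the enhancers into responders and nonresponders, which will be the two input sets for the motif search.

The motif search depends on those labels, so start with how each percentage arises.

Let P be the mean percentage of red cells expressing GFP. With Engrailed alone, an enhancer gives its baseline, b. The fusion can multiply this by a specific response, s, and by a general factor, g, perhaps from nonspecific activation or increased differentiation. Well below saturation, a simple model is:

P(fusion) = b × g × s

F = P(fusion) / P(Engrailed) = g × s

The control cancels b but leaves g, which can be about 2 to 4. Testing F against 1 can therefore fill your responder set with enhancers that are merely active, and the search may return their generic motifs. An enhancerless reporter cannot supply g, because it barely registers under either effector.

An active enhancer with no specific response has s = 1, so its fold change estimates g. Hence:

S = F(candidate) / F(reference) ≈ s

1. Choose reference enhancers, ideally several, from unrelated retinal cell types. Nrl must not control them or their cell types. Use the same backbone and confirm countable signal.
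2. Run them alongside the candidates under both effectors, with about four biological replicates in each of two independent experiments.
3. Include an enhancerless reporter for leakiness, and check that known induced and repressed reporters move oppositely.
4. Calculate F and S. Inspect raw percentages, since high baselines cap F and tiny ones destabilize it.
5. Fit a reporter-by-effector interaction to log percentages. Label a responder only if it rises significantly and its multiplicity-adjusted interval for S lies above 1 in both experiments.

Search for motifs using those responders. Enhancers matching the reference may hide modest responses, so they are uncertain negatives. Evidence for the size of g is narrow, which is why you measure your own. Neither a high S nor a shared motif proves direct regulation.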